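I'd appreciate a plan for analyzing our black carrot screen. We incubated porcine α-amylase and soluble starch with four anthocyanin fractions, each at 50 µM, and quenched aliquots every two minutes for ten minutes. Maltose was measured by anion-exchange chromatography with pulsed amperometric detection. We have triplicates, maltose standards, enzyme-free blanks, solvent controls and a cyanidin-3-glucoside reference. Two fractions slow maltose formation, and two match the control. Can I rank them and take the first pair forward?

Yes, you can use the ordinary initial-rate analysis. Null results with black carrot preparations need extra care when the readout is chloronitrophenol absorbance at 405 nm, where inflated apparent release can conceal inhibition despite blanking. You separated maltose on a column and detected it electrochemically. That optical problem has no route into your measurements, so there is no need to add calorimetry.

1. Convert peak areas into maltose concentrations using your standards. Allow for dilution during quenching, and confirm that samples fall within the calibrated range.
2. Subtract the matching enzyme-free blank, which accounts for any maltose already present in the starch or fraction.
3. Plot concentration against time for each replicate and fit the early, straight portion. Leave out late points if the curve begins to flatten.
4. Calculate percent inhibition as 100 × (1 − vi/v0), where vi is the rate with the fraction and v0 is the solvent control's rate.
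5. Report means and confidence intervals, treating each separate incubation as one replicate. Compare the fractions' rates with the control using analysis of variance and Dunnett's test.
6. Order the fractions by inhibition, showing cyanidin-3-glucoside alongside them at the same concentration. Leave fractions tied where the uncertainty prevents you from separating them.
7. Take the first pair forward if their effects exceed the experimental scatter. Describe the other pair as showing no detectable inhibition at 50 µM under these conditions.

Labs disagree about how black carrot material compares with cyanidin-3-glucoside, so verify your stock concentrations and check against your own reference before making that claim. If you later want inhibition constants or a mechanism, you will need to vary both inhibitor and substrate concentrations.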